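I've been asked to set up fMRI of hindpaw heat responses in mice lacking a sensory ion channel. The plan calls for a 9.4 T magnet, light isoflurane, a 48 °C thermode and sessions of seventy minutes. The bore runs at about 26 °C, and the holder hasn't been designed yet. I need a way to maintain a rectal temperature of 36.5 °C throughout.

My first thought is a heated floor, but then heat would leave by a wide route and return by a narrow one. The temperature difference needed to drive it in is roughly the net heat loss divided by the product of contact area and conductance per area. Cooler surroundings or a smaller contact make that difference grow, however normal the interior looks.

For me, the narrow route would be the mouse's underside. Heat nociceptors begin firing at about 40–42 °C, so I could be applying a second stimulus all session. It might dampen the paw response through diffuse noxious inhibitory control, and perhaps unequally in the two genotypes, though the effect on fMRI hasn't been tested.

Floor heating alone can put the belly interface at 44–47 °C with the back near 35 °C. That rivals my thermode, which may deliver only 46 °C at the skin. I'll therefore suspend the mouse on a grid in a chamber, heating floor and shell separately to keep the air near 36 °C. I'll calibrate the fiber-optic probes at field, since some read almost 5 °C low there. Then I'll log the underside, including above the pipes, along with the back and rectum, and accept the design when each stays within about 0.5 °C of target.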